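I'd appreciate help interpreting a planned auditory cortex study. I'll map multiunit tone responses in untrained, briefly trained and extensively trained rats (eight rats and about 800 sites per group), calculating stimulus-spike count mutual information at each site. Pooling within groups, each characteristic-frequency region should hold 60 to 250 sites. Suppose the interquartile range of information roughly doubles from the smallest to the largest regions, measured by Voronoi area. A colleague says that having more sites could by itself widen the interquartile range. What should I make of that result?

The natural reading is that larger frequency regions contain a more varied set of sites, in terms of how much information their spike counts carry.

Your colleague's concern would apply to the full range, which keeps growing as more extreme values are sampled. The interquartile range instead settles on a fixed population value. It is noticeably underestimated in very small samples, but at 60 sites the bias is only a few percent, far short of a twofold difference. Fewer sites mainly make it noisier. For roughly normal, independent values, its standard error is about 15% at 60 sites and 7% at 250. Clustering within rats increases that uncertainty, so resample by animal for confidence intervals, but it gives no reason to expect a systematic doubling. If your colleague wants a demonstration, repeatedly subsample every region to 60 sites, and the trend should barely move.

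The natural reading holds. Information values really are more widely spread in the larger regions, and site number does not account for it.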